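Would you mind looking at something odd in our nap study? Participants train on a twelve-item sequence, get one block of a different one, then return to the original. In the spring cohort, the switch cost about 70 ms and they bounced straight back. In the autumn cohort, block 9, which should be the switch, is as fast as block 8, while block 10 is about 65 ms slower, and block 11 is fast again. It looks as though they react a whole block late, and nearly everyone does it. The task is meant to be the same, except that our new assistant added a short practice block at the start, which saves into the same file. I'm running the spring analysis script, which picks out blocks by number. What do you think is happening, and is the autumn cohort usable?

Almost certainly, the practice block has shifted your block numbers by one. If it saves as block 1, the autumn file's block 9 is the last training block, block 10 is the switch, and block 11 is the return. That gives a cost of about 65 ms with immediate recovery, essentially your spring result, so the cohort should be usable.

To confirm it, open one raw file from each cohort and look at the target positions:

- If the new sequence first appears in autumn block 10, and there is one extra block with a short one at the start, only the numbering is off.
- If targets weren't logged, reconstruct them from the keys pressed on correct trials, or check the block order in the task program.
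- If the total number of blocks is unchanged, check whether practice replaced a training block or the last block was lost.

Leave the raw files untouched and have the script drop practice and renumber the rest. Do this per participant, because the few who don't show the pattern may have been tested before the change, or may have skipped or repeated practice. Then rerun everything, since your learning curves and any before and after nap comparisons will have picked the wrong blocks too.

Before pooling, ask your assistant what the practice contained and whether anything else changed. Random practice should matter little, although it may speed up the first training block and flatten the learning curve slightly. Practice on the trained sequence gives a little extra exposure, which you should report. Either way, include cohort as a factor and check that the nap effect looks similar in both. As long as each cohort contains both nap and control conditions, the change won't confound that comparison.

For future runs, save a label such as practice, trained or transfer on every trial and select by that, with a check that stops the script if trial counts are unexpected.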